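A band near 33 kilodaltons marks clipped annexin A2 from cultured endothelial cells. Inhibit plasmin, which clips it, and the band barely changes. You might acquit plasmin, but a second protease is making a nearly identical fragment.

Now take a rice immune receptor and cut out the domain that recognises a fungal protein. The two can still be pulled down together, because the remaining receptor supports an association. In each case, the signal has another source, and outlives the one you removed.

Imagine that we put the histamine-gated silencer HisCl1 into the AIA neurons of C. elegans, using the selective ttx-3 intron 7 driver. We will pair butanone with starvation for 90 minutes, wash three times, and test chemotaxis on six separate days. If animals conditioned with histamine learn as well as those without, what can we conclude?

Notice that we have again blocked one source of a signal that others might supply. Learning is our persistent band, AIA is our plasmin or recognition domain, and other neurons probably make up the difference, though incomplete silencing is also possible. We can say that this strain learns. Saying that AIA has no role would be a mistake.

To see its role, keep the line you might have discarded as untidy. A gcy-28d line expressing HisCl1 in AIA and several other neurons loses nearly all this learning on histamine. Knock down HisCl1 in AIA, with sense and antisense RNA from the long ins-1 promoter, and learning returns. So run that subtraction, check its cell specificity by targeting GFP, and read a rescue as evidence for a circuit containing AIA.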